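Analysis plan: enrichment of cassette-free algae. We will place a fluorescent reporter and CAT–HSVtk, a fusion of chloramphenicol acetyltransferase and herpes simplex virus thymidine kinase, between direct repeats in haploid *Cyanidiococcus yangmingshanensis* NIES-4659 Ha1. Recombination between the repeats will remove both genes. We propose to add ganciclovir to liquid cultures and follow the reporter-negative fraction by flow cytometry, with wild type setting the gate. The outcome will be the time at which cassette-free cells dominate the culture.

The pairing of Ha1 with CAT–HSVtk determines the choice of drug. Ganciclovir only slightly slows these cells, even at 2 mg/mL, so the cytometer would follow a population under very little selection. A low reporter-negative fraction could then be misread as a failure of recombination.

We will therefore select with 5-fluoro-2′-deoxyuridine (5-FdU). At 10 µg/mL, it kills most Ha1 cells carrying this marker within 7 days and spares wild type.

Cultures will start at an OD750 of 0.2 in 1 mL of chloramphenicol-free MA medium, pH 2.0, containing that dose. They will stand unshaken in 24-well plates at 42 °C in 2% CO₂, under continuous light at 30 µmol photons m⁻² s⁻¹.

Marker-free cells grow out at about 3 weeks, so wells that look dead earlier will stay in the analysis. Early reporter-negative events will not count as excision, because dying cells can also lose fluorescence. We will sample through outgrowth, isolate clones, and report a culture as enriched only when PCR confirms cassette loss in those clones.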